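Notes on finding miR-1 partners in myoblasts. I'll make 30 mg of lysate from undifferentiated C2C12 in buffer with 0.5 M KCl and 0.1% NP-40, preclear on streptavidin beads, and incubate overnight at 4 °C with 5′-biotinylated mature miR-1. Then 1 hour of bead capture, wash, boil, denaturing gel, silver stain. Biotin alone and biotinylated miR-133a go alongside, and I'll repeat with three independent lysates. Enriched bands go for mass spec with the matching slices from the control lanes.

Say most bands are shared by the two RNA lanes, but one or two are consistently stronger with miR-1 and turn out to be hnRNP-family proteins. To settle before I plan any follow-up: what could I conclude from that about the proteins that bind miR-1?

The obvious reading is that these hnRNPs prefer miR-1 to miR-133a, while the shared bands are general RNA binders or, if also in the biotin lane, bead background. Enrichment across three lysates in 0.5 M KCl makes a chance sticky band unlikely.

Could the biotin undo this? On a 22-nucleotide RNA it could block proteins needing a free 5′ end, notably Argonaute, which anchors the 5′ phosphate. That would matter if I were claiming a complete list or that some protein doesn't bind. But obstruction removes partners, and my conclusion concerns ones I've recovered. Both RNAs carry the same tag, so it doesn't readily explain a preference for one. hnRNPs generally recognise short stretches of bases, and most of the bait remains accessible.

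So the reading holds. These hnRNPs associate preferentially with miR-1 over miR-133a in myoblast lysate, directly or within a complex, and are sound candidates among its partners. I'll follow them up by immunoprecipitating each from cells expressing miR-1 and measuring the miRNA recovered.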